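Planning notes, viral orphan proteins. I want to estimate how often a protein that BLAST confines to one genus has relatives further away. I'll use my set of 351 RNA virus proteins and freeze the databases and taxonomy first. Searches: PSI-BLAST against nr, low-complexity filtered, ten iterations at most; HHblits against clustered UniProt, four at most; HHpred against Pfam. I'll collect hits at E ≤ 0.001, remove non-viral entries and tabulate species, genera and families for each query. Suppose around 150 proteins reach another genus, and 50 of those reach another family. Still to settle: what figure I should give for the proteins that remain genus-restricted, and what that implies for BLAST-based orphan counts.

Could false hits explain much of the 150? At E ≤ 0.001, 351 queries and three methods should give roughly one chance hit, or a few allowing for iterations. Profile drift and biased composition can add more, but iterations are capped and PSI-BLAST is filtered. Even ten false assignments would shift the estimate by only three percentage points, leaving the conclusion intact.

The 50 are included in the 150, so I will report 201 of 351, about 57%, as still genus-restricted with these methods and databases. About 43% reach another genus and 14% another family. BLAST alone therefore substantially overcounts orphans: roughly two in five in this set have detectable relatives further away.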